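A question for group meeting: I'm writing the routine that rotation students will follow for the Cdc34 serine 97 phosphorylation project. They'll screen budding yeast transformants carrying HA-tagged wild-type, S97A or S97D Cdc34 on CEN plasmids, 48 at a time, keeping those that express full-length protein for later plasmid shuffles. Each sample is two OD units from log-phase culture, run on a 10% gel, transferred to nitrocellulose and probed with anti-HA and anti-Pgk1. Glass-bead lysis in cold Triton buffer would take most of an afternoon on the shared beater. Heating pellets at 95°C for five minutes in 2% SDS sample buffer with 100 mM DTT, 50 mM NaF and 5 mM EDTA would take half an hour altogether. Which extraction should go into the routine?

All we need from this blot is whether each transformant makes HA-tagged Cdc34 of the right size, so let's see whether the quick method could mislead us about that.

The strongest objection is the yeast wall, since hot SDS alone extracts less completely than beads, especially for large proteins or stationary cells. But we have log-phase cells and a soluble protein of about 34 kDa before tagging, and two OD units should be ample for anti-HA detection even from a CEN plasmid. Incomplete recovery is tolerable when we are only scoring presence and size.

Should we worry about preserving phosphorylation? We aren't measuring it here, and neither mutant can be phosphorylated at position 97. Nor do we need native enzyme. DTT and heat will strip the ubiquitin thioester from Cdc34, which helps by collecting more of it into one band. Proteolysis could make a good clone look truncated, but rapid heating in SDS generally gives vacuolar proteases less opportunity than an afternoon of handling 48 Triton lysates. Nothing so far earns the beater its time.

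That leaves reading the blot. Cdc34 has an acidic tail and migrates slowly, so with its tag it may run close to Pgk1 at about 45 kDa. A 10% gel suits both, but a student could mistake the loading control for expression if both appear in one channel. That risk is the same with either extraction and is easy to remove.

We should write in the five minutes at 95°C in SDS sample buffer, and I am confident it will serve this screen. Have the students image anti-HA before probing for Pgk1, so that the two bands cannot be confused.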